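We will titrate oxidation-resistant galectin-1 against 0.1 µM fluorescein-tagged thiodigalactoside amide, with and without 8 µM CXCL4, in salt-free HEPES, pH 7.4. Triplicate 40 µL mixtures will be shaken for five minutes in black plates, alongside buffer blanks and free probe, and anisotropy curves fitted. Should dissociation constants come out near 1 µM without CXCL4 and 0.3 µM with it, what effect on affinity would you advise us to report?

Anisotropy reports slower tumbling from any cause. CXCL4 is cationic and fluorescein is anionic at pH 7.4, so direct association is conceivable, especially without salt. Its effect would be to raise the curve at the lowest galectin concentrations. With the baseline fitted freely, competition for probe would tend to make galectin binding look weaker. To mimic a shift from 1 to 0.3 µM with the baseline fixed at free probe, CXCL4 alone would have to supply roughly a third of the full anisotropy change. That would require substantial binding of a small, unsulfated probe and would be conspicuous at the foot of the titration. It is an unlikely hidden explanation, and wells containing only probe and CXCL4 would confirm the baseline.

A galectin–CXCL4 complex could also tumble more slowly than galectin alone. This mainly raises the upper plateau and should not produce a threefold change in the fitted constant, provided each curve approaches saturation and has its own endpoints. The fit should allow for depletion by the 0.1 µM probe, which is modest but relevant at 0.3 µM.

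The low ionic strength matters more for interpretation. It strengthens attraction between acidic galectin-1 and CXCL4, and bound CXCL4 could in turn attract the fluorescein label. That would be real tightening of probe binding, but it might not carry over to unlabelled sugars or physiological salt. The change amounts to only about 0.7 kcal/mol, so electrostatics could contribute appreciably.

The appropriate report is that 8 µM CXCL4 increases the apparent affinity of oxidation-resistant galectin-1 for this probe about threefold, lowering the dissociation constant from about 1 to 0.3 µM in salt-free HEPES at pH 7.4. Extending that claim to natural glycans would require competition with unlabelled ligand in about 150 mM NaCl.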